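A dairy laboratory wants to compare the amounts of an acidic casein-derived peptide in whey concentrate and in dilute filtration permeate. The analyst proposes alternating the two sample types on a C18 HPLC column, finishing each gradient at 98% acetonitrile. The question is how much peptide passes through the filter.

**Why might the permeate read high?**

It could inherit peptide from the concentrate. A different acidic peptide reportedly carries over on C18 even at 98% acetonitrile, which makes this one worth checking.

**How would the analyst find out?**

She should obtain a clean blank, inject the concentrate and look for peptide in a following blank.

**What if peptide appears?**

She can try 75 µg/mL protamine, a recipe borrowed from that other peptide. If carry-over becomes negligible, with clear mixtures, resolved peaks and good recovery, she should spike every standard and sample. Otherwise, she should try needle washes and require a clean blank before each permeate.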